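Does a higher percentage of glowing cells prove better DNA delivery? A vector can win merely by encoding a brighter fluorescent protein, probably because fewer weakly expressing cells vanish into the background. Giving both vectors an identical reporter removes that advantage. In general, a readout with two inputs can compare one only when the other is held equal.

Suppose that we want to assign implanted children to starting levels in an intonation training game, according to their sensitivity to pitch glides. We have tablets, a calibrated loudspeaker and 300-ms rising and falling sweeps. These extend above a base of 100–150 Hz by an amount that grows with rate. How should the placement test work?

The sweeps differ in height as well as movement, and both can drive a response.

| Vector comparison | Placement test |
|---|---|
| DNA delivery | Glide direction |
| Reporter brightness | Overall pitch height |
| Cell counted positive | Sweep called "up" |
| Identical reporter | Identical frequency range |

Asked "up or down?", listeners partly report height, even when the base varies randomly. Steep falls can draw "up" answers, placing a sensitive child too low.

Use odd-one-out instead. Play three sweeps over one range: a reference, then a repeat and a reversal in shuffled order. The child picks the one unlike the first. Train at 11 octaves/s, then test doubling rates from 0.17 to 11, expecting thresholds around 2.5. Allow plateaus well below perfect, and assign levels by the rate at d′ = 0.77.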